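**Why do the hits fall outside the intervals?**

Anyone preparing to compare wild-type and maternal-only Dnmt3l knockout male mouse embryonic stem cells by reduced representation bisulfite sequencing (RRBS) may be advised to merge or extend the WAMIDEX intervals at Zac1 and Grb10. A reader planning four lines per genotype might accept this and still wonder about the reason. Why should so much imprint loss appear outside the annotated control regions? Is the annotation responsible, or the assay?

The likely reason is that the catalogue splits or truncates what is really one continuous imprinted region. The assay may magnify the effect, since RRBS can sample a gap well while scarcely touching the intervals on either side. To the extent that this contributes, revising the boundaries would matter much less with even coverage.

The consequence in these cells is clear. About half to nearly all of the hypomethylated CpGs at these two loci lie between or beyond the intervals, and strict overlap misses them. Revising the intervals recovers them under either explanation, so there is no need to settle the cause first.

Test CpGs across the genome before annotation, starting with a floor of 20 reads in every line, a difference of at least 25 percentage points and q ≤ 0.01. Next, inspect the gaps and flanks for adjoining hits that drop from about 50% in wild type to very low levels in the knockout. Merge or extend the Zac1 and Grb10 intervals to contain those hits, report each alteration and score both loci on the revised coordinates.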